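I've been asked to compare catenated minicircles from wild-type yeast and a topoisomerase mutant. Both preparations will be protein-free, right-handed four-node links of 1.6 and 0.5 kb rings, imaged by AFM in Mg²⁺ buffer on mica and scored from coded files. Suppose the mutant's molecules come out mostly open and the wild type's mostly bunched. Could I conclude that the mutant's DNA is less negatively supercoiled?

Scorer bias is the obvious objection, but the coded files take care of that.

What bothers me is that I'd be inferring stored strain from the outline of a flattened object that has a second reason to bend. A surface can push strain into a form I can't see. The other constraint then shapes the outline, and if the two act in opposite senses, the strained object may be the less folded one.

Here the mica can turn writhe into twist, and the second constraint is the link. Right-handed linking induces positive writhe, which probably folds a relaxed ring into a loop inside its partner, whereas negative supercoiling resists that loop. So I might report a loss of supercoiling in the very sample that had kept more.

I couldn't draw that conclusion, then. With rings of about 1.3 and 0.4 kb on Mg²⁺-treated mica, nicked catenanes favor clusters and supercoiled ones favor open shapes. Mine are a little larger, so the reversal is only a suspicion. To settle it, I'll nick half of each preparation and image it beside the untreated half, classifying every shape before rejecting untraceable molecules. If the reversal applies, nicking should make the open population bunch up. I'll also image nicked and supercoiled unlinked plasmids in the same buffer to see how many crossings survive, and base any claim about the mutant's supercoiling on a chloroquine gel.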